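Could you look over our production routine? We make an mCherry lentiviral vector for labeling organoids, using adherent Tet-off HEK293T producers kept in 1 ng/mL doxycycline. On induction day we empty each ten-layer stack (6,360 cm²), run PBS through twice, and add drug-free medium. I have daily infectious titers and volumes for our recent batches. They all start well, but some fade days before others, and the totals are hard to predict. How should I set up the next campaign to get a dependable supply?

Records like yours can arise when induction itself disturbs the culture. These producers attach weakly, and each pass of PBS probably loosens them by an amount that depends on who tilts the stack. Early harvests look fine, but the run ends sooner. I would drop both PBS passes, since medium changes remove enough doxycycline.

1. Seed about 20,000 cells/cm² and grow for 96 hours in your usual doxycycline. Don't bother with poly-L-lysine, which is unlikely to add yield or harvests.
2. Drain gently, with no rinse of either buffer or medium. This is the change that matters most.
3. At once, run in 1,200 mL of warm, drug-free complete medium, slowly. The working range is 0.16–0.24 mL/cm².
4. Even out the layers and incubate.
5. Throw away the 24-hour supernatant and refeed.
6. Collect and refeed at 48 hours, then every day until detachment is substantial.
7. Titer each collection and count its floating cells.
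8. For each replicate stack, calculate cumulative yield = sum of (titer × harvest volume) / 6,360 cm².

If carryover worries you, it equals starting concentration × retained volume / (retained + fresh volume). With 25 mL left behind, you have about 0.02 ng/mL, excluding drug in the cells, and step 5 lowers it further.

Base decisions on step 8, because washed cultures can peak impressively and then collapse. That includes your choice of fill volume, as more medium may only dilute the vector. If you pilot in single layers, allow for roughly a quarter less per area in ten layers, and confirm at that scale.

Support for this comes from limited work with one producer pool, so your gain is uncertain, and detachment may not explain all of it. If induction lags while the layer looks intact, run washed and unwashed stacks side by side.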